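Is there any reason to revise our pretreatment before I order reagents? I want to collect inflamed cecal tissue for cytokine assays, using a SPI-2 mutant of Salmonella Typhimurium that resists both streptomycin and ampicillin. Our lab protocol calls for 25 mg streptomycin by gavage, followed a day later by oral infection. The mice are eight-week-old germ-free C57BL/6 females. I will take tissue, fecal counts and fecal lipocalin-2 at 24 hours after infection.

No change is needed. The choice of drug matters in mice with a resident microbiota, where streptomycin can let a SPI-2 mutant grow densely while causing little early inflammation. In those animals you would give ampicillin, which yields about 100 times more lipocalin-2 on day one.

Your mice are germ-free, however, and you are sampling at 24 hours. Without a microbiota, that day-one difference disappears, so switching would gain you nothing. Order your usual reagents, keep the streptomycin, and take the measurements as planned.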